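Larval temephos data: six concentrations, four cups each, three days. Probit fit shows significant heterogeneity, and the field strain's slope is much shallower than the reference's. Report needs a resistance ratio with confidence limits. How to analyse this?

Report the resistance ratio at the LC50, and also at the LC90 or LC95, from a model with separate slopes and allowance for overdispersion. With nonparallel lines, no single ratio describes the whole difference.

Keep the cups as separate rows and fit both strains together using a quasibinomial probit model. In R, that is glm(cbind(dead, alive) ~ strain * log10(conc) + factor(day), family = quasibinomial(link = "probit")). The interaction tests the slope difference. Allow for control mortality of 5 to 20%, using Abbott's correction or a natural mortality term, and discard runs above that.

Take the difference between the strains' log LC50s, averaged over days, get its standard error by the delta method, and back-transform the estimate and its 95% limits. Repeat for the LC90. Limits excluding one indicate a difference. Also show each day's ratio, and if these differ appreciably, use a t interval on the three log ratios, which will be wide but reflects your true replication.

Before trusting the fit, plot it by day. Scattered cups suggest ordinary overdispersion, while shifted curves suggest batch or dilution differences. A repeatable plateau in the field strain suggests a mix of susceptible and resistant larvae, which would also explain the shallow slope. In that case, report survival at the diagnostic concentration too, and omit any LC90 beyond your tested range.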